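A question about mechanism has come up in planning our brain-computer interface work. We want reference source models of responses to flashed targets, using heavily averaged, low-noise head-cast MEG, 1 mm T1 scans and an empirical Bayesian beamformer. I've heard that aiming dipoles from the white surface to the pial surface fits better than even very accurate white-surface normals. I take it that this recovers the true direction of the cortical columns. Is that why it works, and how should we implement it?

The effect is real, but I would be less confident about the reason. For visual evoked data of your kind, those directions, called link vectors, outperform decimated white-surface normals in all but the occasional person. Making the normals more accurate, by using the dense surface or averaging over patches, leaves fit much as it was.

Your explanation is plausible. Columns need not meet either cortical boundary at a right angle, so a line across the thickness could follow them better than a perpendicular does. But each dipole also stands in for an extended area of active cortex, and the link could simply be a better summary of that area's net current. Either would produce a better fit, so the improvement is no demonstration that you have recovered the columns, or that the estimated sources are nearer their true positions.

You can implement it without settling this.

1. Extract white and pial surfaces from each T1 so that every white vertex has exactly one pial counterpart. Your 1 mm resolution is enough.
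2. Remove about 90% of the pial vertices, leaving close to 30,000, and record which ones remain.
3. Keep exactly those vertices on the white surface and transfer the pial triangulation to it. Take most care here, because running the decimator on each surface in turn loses the counterparts.
4. Use the white vertices as source locations, since they give the best overall fit to evoked activity.
5. At each location, calculate d = p − w from the paired pial and white positions, and use d/‖d‖ as the orientation.
6. Compute new lead fields with these orientations, then run the beamformer.

In your methods section, justify the choice by model fit, and save the columns for the discussion as a hypothesis. Build the reference models for your flashed targets with link vectors.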